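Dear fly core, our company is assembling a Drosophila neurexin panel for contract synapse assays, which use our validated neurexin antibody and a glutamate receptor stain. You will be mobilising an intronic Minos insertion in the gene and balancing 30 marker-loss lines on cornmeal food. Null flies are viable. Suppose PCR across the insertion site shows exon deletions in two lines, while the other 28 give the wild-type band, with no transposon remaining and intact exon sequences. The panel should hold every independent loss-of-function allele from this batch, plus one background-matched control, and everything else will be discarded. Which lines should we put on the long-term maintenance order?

I normally sort excision lines by PCR because the damage usually spreads outwards from the insertion site. A deletion reaching an exon is a candidate null, and a restored band marks a revertant. That works well for finding a few useful alleles, provided the band represents the excised chromosome and local structure predicts function. Here I am being asked to find every allele and destroy the rest, so I need those assumptions to hold for all 28 lines.

Could the ordinary Minos footprint matter? A few extra bases deep in an intron will usually do nothing, and I have no reason to think this site is a splice signal. Cornmeal food is no concern either. Two deletions from 30 is also a believable yield, since Minos usually leaves cleanly.

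What bothers me is that these are balanced stocks, and I am not told that homozygotes were genotyped. A deletion removing a primer site would yield no product, while the balancer supplied a normal band and perfect exon sequences. Even in homozygotes, short amplicons could miss a rearrangement elsewhere in this large gene that disrupts expression while sparing the exons. That is less likely, but viability cannot expose either case, because nulls survive.

Their viability does make the direct test easy. I can select homozygous larvae and stain their neuromuscular junctions with the validated neurexin antibody already in use. Glutamate receptor staining would be too indirect to classify them. One round across 30 lines is modest work against irreversibly losing an allele, and it also checks both deletions and the control.

I would stain homozygotes from all 30 lines for neurexin before discarding anything. Then maintain the two deletion lines, any other independent line with reproducibly absent or clearly reduced neurexin, and one precise excision with normal staining as the control. I think three stocks is the likeliest total, but hidden alleles are a real risk that the PCR as described does not exclude.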